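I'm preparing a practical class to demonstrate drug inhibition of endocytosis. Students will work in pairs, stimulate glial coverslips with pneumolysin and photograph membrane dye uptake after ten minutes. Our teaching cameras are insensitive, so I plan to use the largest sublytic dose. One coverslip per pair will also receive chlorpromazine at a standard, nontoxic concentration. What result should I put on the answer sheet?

That second coverslip gets two membrane-disturbing treatments whose limits were set independently. Such limits can shrink when treatments meet, and damaged cells may brighten for reasons unrelated to the pathway being blocked. With your toxin already at its ceiling, students may see two equally bright coverslips, possibly from leakage or repair, and decide that the drug's target is uninvolved.

Chlorpromazine does reduce uptake in glia given a low pneumolysin dose. At higher doses it makes the toxin more damaging, and the reduction is lost. There is no universal cutoff, so rehearse with several lower doses, including vehicle, drug-only, toxin-only and combined coverslips. Count propidium iodide-positive cells within the ten minutes. Choose a dose with visible stimulation, under about 5% stained cells and no extra staining with the drug. Write "reduced uptake" once you have confirmed it at that dose.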